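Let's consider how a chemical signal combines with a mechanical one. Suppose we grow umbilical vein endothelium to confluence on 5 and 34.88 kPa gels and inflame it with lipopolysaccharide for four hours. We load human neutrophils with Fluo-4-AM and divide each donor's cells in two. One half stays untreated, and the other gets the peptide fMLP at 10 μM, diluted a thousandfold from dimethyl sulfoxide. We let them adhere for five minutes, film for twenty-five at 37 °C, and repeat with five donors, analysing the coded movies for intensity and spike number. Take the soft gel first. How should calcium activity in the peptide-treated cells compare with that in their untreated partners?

Your untreated neutrophils will already have some calcium activity, because inflamed endothelium presents selectins, ICAM-1 and chemokines. On the 5 kPa gel, the mechanical contribution to that signalling should be relatively weak, leaving room for a second stimulus. The peptide supplies one through its receptor, phospholipase C, store release and subsequent calcium entry. It also activates β2 integrins, strengthening their engagement with ICAM-1.

The most serious question is timing. At 10 μM, fMLP saturates its receptor, and the initial calcium peak will largely have passed before filming starts. The receptor will also partly desensitise and can dampen chemokine responses. To reverse the comparison, however, this would have to outweigh both continuing calcium entry and the extra adhesion signalling. Adherent neutrophils can keep producing integrin-dependent transients after the first chemoattractant peak, so with the peptide still present I would expect a smaller difference than you would see immediately after addition, but in the same direction.

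The solvent also differs between the halves, since only the treated cells receive dimethyl sulfoxide. A thousandfold dilution leaves 0.1%, whereas substantial effects on membranes and neutrophil function generally need concentrations of roughly a percent or more. Matching the vehicle is easy, but it is not a credible explanation for a clear response to such a potent agonist.

On the soft gel, I would therefore expect the peptide-treated cells to show more calcium activity than their untreated partners, with higher Fluo-4 intensity and probably more spikes, particularly early in the movie. Intensity is the firmer prediction, because spikes can merge on a raised baseline. Compare background-corrected intensities at identical settings, since normalising each cell to its first frame would remove any elevation already present.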